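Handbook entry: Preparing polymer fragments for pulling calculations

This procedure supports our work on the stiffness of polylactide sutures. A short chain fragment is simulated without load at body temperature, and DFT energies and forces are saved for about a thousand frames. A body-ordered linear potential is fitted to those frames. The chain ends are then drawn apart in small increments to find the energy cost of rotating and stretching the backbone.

1. Run each element as a lone atom in its ground spin state, matching the fragment's DFT settings. This defines the true separated-atom limit.
2. Subtract these energies, one per atom, from every frame, and fit the remainder with the forces. Keep the one-body terms frozen, with no intercept, to preserve the binding depth.
3. Never mean-center, despite its slightly better test scores. It treats the chain as having no binding energy, so unsampled twists and stretches may run falsely downhill.
4. Spot-check pulled geometries with DFT, since support for this practice comes only from small molecules.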